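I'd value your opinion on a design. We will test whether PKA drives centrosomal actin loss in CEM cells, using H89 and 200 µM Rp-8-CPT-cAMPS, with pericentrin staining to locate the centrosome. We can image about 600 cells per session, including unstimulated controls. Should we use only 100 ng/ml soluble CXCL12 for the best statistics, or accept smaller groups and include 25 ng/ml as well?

Finding the centrosome once its actin fades might seem the main difficulty, but pericentrin gives you an independent marker. Your choice really turns on how stimulus strength affects a drug that shares its binding site with an intracellular activator.

Driving a pathway hard can produce enough activator to crowd such a drug out. The condition with the most convincing response may then be the worst place to look for inhibition.

Your antagonist shares its sites with cAMP, and CXCL12 raises cAMP in CEM cells within about 20 seconds. The rise depends partly on calcium, and you wouldn't guess it from the receptor's Gi coupling. It probably explains why the antagonist fails at 100 ng/ml. Putting every cell there would buy you a precise false negative, and make any block by ATP-competitive H89 look like an off-target effect.

Take the second design, since the antagonist does curb actin loss at 25 ng/ml. Give the same 30-minute pretreatment at both doses, confirm a clear vehicle response at the lower one, and compare each drug with its own unstimulated group. Add a session if numbers are thin. Before crediting PKA, check that its activation comes first and that the anchoring disruptor Ht31 (20 µM, one hour) agrees. Report both chemokine doses, and don't count failure at the higher one as evidence against PKA.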